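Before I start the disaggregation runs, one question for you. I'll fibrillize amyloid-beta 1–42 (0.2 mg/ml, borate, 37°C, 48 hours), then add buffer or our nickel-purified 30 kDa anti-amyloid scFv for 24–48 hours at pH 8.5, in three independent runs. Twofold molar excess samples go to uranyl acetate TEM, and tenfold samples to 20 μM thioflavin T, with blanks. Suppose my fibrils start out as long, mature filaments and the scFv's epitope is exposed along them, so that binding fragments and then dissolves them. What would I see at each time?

I'll start with the amounts. At 4.5 kDa, 0.2 mg/ml peptide is about 44 μM. Before any dilution, twofold scFv means roughly 90 μM, or 2.7 mg/ml, and tenfold means 440 μM, or 13 mg/ml. Both supply enough to bind all the released peptide, given reasonable affinity. They are also concentrated, so I'd check that the scFv-only blanks stay clear and dilute or rinse the grids consistently, since free protein could obscure filaments.

Could that much of any protein mimic disaggregation? Mature fibrils are very stable, and an unrelated protein has little binding energy with which to dismantle them. It is much more likely to slow new growth than to dissolve existing filaments. An irrelevant scFv would confirm specificity, but I'd expect it to leave them long.

The dye is somewhat more vulnerable. Blanks remove added fluorescence but cannot correct for dye displaced by bound scFv. That should happen within minutes, whereas dissolution probably takes hours, so I'd take a reading just after mixing. Neither displacement nor weak dye binding by free protein would shorten filaments under TEM.

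Fragmentation alone preserves most cross-beta structure, so I expect length to fall before fluorescence does at a given dose. The tenfold samples may run ahead of the twofold ones, though only modestly if binding is already saturated.

On your supposition, I'd expect long filaments and high fluorescence at the start, persisting in buffer throughout. At 24 hours, scFv samples should show shorter, broken, possibly decorated filaments and a partial fall in thioflavin T signal. By 48 hours, I'd expect sparse stubs and small globular or amorphous material, with fluorescence lower still and approaching the scFv blank if dissolution finishes. The exact pace needs measuring, but that sequence is what your design should show.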